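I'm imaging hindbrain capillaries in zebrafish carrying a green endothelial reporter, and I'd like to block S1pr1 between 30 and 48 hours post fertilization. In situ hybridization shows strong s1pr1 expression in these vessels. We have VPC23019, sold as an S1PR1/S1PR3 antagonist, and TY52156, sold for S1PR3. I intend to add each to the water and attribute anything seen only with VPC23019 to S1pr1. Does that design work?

That subtraction could discard the effect you want, because mammalian labels mislead in zebrafish. TY52156 at 100 µM appears selective for S1pr1, while VPC23019 at 50 µM appears to block S1pr1, S1pr2, S1pr3a and S1pr5a. Start with TY52156. The evidence is limited, so check it yourself. Inject each receptor's mRNA separately into one-cell embryos, apply drug or vehicle from 5.5 to 24 hours post fertilization, and count affected embryos. Use the drug and dose that rescue only the S1pr1 overexpression phenotype.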